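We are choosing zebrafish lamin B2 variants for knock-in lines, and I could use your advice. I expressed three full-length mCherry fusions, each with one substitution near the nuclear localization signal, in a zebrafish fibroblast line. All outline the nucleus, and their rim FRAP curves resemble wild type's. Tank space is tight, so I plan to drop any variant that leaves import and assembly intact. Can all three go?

First, rebuild wild type and all three variants with serine replacing the CaaX cysteine, which blocks farnesylation. The lipid can tether defective lamin to the envelope, making both its location and its recovery look normal. Run all eight constructs in your fibroblasts at matched expression. Score nuclear versus cytoplasmic signal at 24 and 48 hours, and repeat FRAP in matching compartments. Keep any variant that differs from the wild type with the same anchor status. Such concealment has little evidence behind it and is only plausible in fish, but check before discarding candidates.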